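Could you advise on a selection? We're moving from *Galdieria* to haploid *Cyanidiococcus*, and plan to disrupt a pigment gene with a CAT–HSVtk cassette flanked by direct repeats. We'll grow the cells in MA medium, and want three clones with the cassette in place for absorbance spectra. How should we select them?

Changing genus with this cassette makes me pause, because a drug that kills one organism may only slow its relative, letting unwanted cells swamp rare ones. That happens with ganciclovir, which works in *Galdieria* but barely inhibits marker-bearing *Cyanidiococcus*, for unknown reasons. Removing the cassette there calls for 5-fluoro-2′-deoxyuridine at 10 µg/mL.

The difficulty arises only when you rely on HSVtk to kill, however, and you want cells that keep the cassette. Your selection depends on CAT alone. Select with chloramphenicol as usual, isolate resistant clones, and confirm by PCR that the cassette has disrupted the gene. Then take your spectra. You need no HSVtk drug at any stage.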